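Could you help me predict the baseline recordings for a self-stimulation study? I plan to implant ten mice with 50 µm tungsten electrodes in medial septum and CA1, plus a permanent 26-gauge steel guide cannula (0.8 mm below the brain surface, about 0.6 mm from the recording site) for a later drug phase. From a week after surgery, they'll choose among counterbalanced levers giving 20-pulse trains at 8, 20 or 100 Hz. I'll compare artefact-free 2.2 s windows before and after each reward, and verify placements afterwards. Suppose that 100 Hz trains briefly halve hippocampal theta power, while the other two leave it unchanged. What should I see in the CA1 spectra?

The detail that catches my eye is the guide cannula, since a 26-gauge tube is about 0.46 mm wide and sits fairly close to your electrode. It will cause some local injury and gliosis, so could it alter the field potential? At 0.8 mm deep, it ends in the overlying cortex, short of the dorsal CA1 cell layer at roughly 1.1 to 1.3 mm, and it spares the septal input that paces theta. You also allow a week for recovery. Most importantly, it is there before and after every reward, on all three levers. Any steady effect on signal amplitude cancels in the after/before ratio, and a scar won't change over seconds according to which lever was pressed. It doesn't alter the prediction.

Before rewards, you should see the usual spectrum of an active mouse, with power falling as frequency rises and a clear theta peak at about 7 to 9 Hz. After 100 Hz trains, that peak should be lower, with theta-band power at about 0.5 of its pre-reward value. That is a 3 dB drop, or about 71% of the original amplitude in the trace. After 8 and 20 Hz trains, the before and after spectra should overlap in the theta band, giving ratios near 1, or 0 dB.

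Your 2.2 s windows give a resolution of about 0.45 Hz, which is ample for theta. The full halving will appear if the suppression spans the window. If it lasts only half the window, the ratio will be nearer 0.75, and a spectrogram will show the dip and recovery.

Single trials will be noisy, so average the spectra for each lever within each mouse, then compare the log ratios across the ten animals. You should find a consistent theta drop for the 100 Hz lever alone.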